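A cancer researcher might assume that mice with matching caliper readings start with matching tumours. In the cheek, though, the reading includes muscle, which can dwarf a small tumour and conceal unequal groups. Matching samples on a total doesn't match them on a minor part of it.

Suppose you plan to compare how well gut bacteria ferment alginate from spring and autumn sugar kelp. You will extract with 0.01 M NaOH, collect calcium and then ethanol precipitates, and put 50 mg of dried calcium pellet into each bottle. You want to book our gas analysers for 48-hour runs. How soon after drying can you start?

Your doses are also matched on a total, so unequal amounts of the target can hide behind equal numbers. The pellet is the caliper reading, and its other solids are the muscle. Bottles will receive less alginate than intended, and differences in dose or fucoidan content could pass for seasonal differences in fermentability.

Calcium pellets from this mild extraction can be mostly non-alginate, with more fucose than mannuronic acid. Weight may overstate alginate severalfold, and some alginate can escape into the ethanol fraction.

Book sugar analysis first. Submit both washed precipitates from each season for mannuronic acid, guluronic acid and fucose, with a known alginate for recovery. If alginate is minor, re-extract with acid pretreatment and carbonate, then reprecipitate. Reserve the gas analysers once you can dose by measured alginate.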